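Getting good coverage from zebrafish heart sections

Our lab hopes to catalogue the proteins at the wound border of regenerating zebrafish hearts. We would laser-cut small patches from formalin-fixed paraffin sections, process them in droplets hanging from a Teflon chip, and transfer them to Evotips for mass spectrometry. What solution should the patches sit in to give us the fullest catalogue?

Your catalogue will be inferred from peptides that make it through the droplet, the tip and the instrument, and additives can affect any of those stages. For FFPE breast cancer regions handled this way, the customary anti-adsorption detergent DDM shrinks protein and peptide lists, even at 0.02%.

Begin with 25 mM TEAB alone. Experience is mixed across labs, and fish heart may differ, so prepare at least five matched patches each with and without 0.02% DDM together, then search the groups independently. Omit DDM unless it lengthens your lists by more than the variation among replicates.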